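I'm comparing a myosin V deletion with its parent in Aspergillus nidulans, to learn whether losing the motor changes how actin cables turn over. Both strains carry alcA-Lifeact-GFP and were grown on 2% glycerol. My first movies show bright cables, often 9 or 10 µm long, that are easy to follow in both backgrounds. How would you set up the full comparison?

Change the medium before collecting more. Your parent's cables are about three times the usual length, which suggests that Lifeact is stabilizing them. Glycerol works for alcA-driven GFP-tropomyosin, but it yields enough Lifeact to make elongation around six times slower, potentially masking your phenotype.

Regrow both strains overnight at 28°C in minimal medium with **2% threonine and 0.01% glucose**, and film them in it. The glucose restrains threonine induction, taking expression below the glycerol level while cables remain visible. Test a few neighboring glucose concentrations for each strain, holding inoculum, volume and time steady, and aim for similarly dim, trackable signals.

Collect an image every 100–200 ms over 30–60 s. From in-focus cables, obtain separate growth and shrinkage rates as length change divided by time, plus length before disassembly. The parent should give roughly 0.4–0.6 µm/s and 2–5 µm. If it stays slow, increase glucose slightly.

Validation of this medium is sparse and some bias may remain, so verify small differences in separate tropomyosin-labeled strains on 2% glycerol.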